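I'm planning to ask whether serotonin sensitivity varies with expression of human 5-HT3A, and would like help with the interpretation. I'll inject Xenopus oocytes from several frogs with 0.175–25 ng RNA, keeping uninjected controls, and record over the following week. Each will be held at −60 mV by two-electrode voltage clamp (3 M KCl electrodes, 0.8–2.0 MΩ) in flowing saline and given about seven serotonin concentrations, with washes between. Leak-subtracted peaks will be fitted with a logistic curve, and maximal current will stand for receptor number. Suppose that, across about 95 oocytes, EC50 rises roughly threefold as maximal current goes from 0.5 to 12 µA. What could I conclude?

You could conclude that oocytes expressing more functional 5-HT3A are less sensitive to serotonin, needing about three times the concentration for a half-maximal peak response across a 24-fold range of maximal current.

The natural concern with currents reaching 12 µA is series resistance, since the voltage error grows with the very quantity you use to measure expression. The 0.8–2.0 MΩ electrode resistances are not the relevant figures, because a two-electrode clamp senses voltage and passes current separately. What counts is the resistance of the shared path through the bath and ground, typically a few hundred ohms to roughly a kilohm. At 12 µA, that gives an error of roughly a few to 12 mV, against a driving force of about 60 mV.

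The direction of that error settles the matter. Inward current leaves the membrane less negative than commanded, reducing the driving force most during the largest responses. This compresses the top of the curve, so half of the observed maximum is reached at a lower serotonin concentration. High expressers would look slightly more sensitive, which is the opposite of your result. The effect is also small: with a Hill coefficient around 2, even a 20% loss of maximal current lowers EC50 by only about 10%. Inadequate clamp gain would compress the responses in the same direction. Voltage error could therefore hide a little of your trend, but it would not produce a threefold rise.

Plot log EC50 against log maximal current for the individual oocytes, marking frog and recording day, and report the slope with its confidence interval. With about 95 cells, a shift of this size is good evidence that apparent sensitivity varies with expression. Its mechanism remains a separate question, because EC50 reflects binding, gating and desensitisation together, so the result does not by itself establish lower binding affinity or interactions between neighbouring receptors.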